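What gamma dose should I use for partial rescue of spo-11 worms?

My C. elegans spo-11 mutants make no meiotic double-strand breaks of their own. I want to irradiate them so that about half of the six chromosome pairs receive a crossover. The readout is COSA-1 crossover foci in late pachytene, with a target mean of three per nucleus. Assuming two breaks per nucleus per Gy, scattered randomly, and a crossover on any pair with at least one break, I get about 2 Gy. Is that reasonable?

Yes, go ahead with about 2 Gy.

That yield causes trouble when people use it to predict RAD-51 foci. An hour after irradiation, wild-type mid-pachytene nuclei gain only around 0.7 of those per Gy, about a third of the predicted breaks. For that purpose, you would choose the dose from direct counts and remember that 60 Gy or more also shifts focus positions. Labs have had mixed results on that shortfall, so check it locally if you ever add RAD-51 staining.

You are scoring a crossover marker at a low dose, which is the very kind of measurement from which the worm yield was inferred. Your calculation never assumes that a break shows up as a RAD-51 focus, so it needs no correction.

For half the pairs to be hit, the Poisson mean must be −ln(0.5), or 0.69 breaks per pair. Six pairs require about 4.2 breaks, and dividing by two per Gy gives 2.1 Gy. Tripling that would overshoot your target. Include unirradiated mutants and confirm the COSA-1 mean in your first batch, as usual.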